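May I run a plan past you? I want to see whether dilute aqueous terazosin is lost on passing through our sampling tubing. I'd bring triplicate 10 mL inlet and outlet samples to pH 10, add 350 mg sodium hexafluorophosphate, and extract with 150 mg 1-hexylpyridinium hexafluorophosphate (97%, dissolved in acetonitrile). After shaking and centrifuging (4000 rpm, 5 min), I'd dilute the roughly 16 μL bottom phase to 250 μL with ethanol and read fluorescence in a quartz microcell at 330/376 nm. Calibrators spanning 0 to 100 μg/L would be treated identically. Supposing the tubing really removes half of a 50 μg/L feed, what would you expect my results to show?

The first thing I'd consider is that the ionic liquid goes into the cell with your drug, at about 6% by volume. Simple alkylpyridinium ions absorb mainly near 260 nm, well below your excitation, but a 97% material may contain fluorescent impurities, and pyridinium can also quench fluorescence. Your calibrators contain the same material, so background goes into the intercept and quenching into the slope. To hide a twofold loss, these effects would have to leave the signal from 25 μg/L comparable to the scatter of the blank. That is unlikely for a strongly fluorescent drug concentrated up to fortyfold, to as much as 1 mg/L, and your calibration would show it directly.

The small bottom phase also deserves a thought. Roughly 20 mg of your 150 mg separates, so differences in temperature, salt or acetonitrile could shift its volume and the recovery. With identical additions and tubes at the same temperature, that should produce modest scatter, far short of a twofold difference between inlet and outlet.

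Finally, pH 10 makes terazosin neutral for extraction, but could also encourage amide hydrolysis or adsorption to the centrifuge tube. Hydrolysis should be negligible over minutes at room temperature, and any proportional handling loss is shared by the calibrators.

I'd expect your inlet samples to read about 50 μg/L and your outlet samples about 25 μg/L, clearly separated and indicating roughly 50% loss. The raw outlet fluorescence may be somewhat more than half the inlet value because both include the reagent blank, so calculate the loss from the calibrated concentrations. Your plan should work as written.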